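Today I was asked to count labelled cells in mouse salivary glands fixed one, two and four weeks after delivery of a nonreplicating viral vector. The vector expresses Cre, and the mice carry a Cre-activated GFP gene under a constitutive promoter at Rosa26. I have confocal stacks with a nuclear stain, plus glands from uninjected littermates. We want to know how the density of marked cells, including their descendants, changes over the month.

My first question is whether a cell could belong in my count and yet have gone dark by the last harvest. That is a real concern when the virus itself supplies GFP. With rabies vaccine in fox tonsils, for instance, some cells stain heavily for nucleoprotein but lack green fluorescence from the second day onward. There I would count by antigen and treat GFP as extra information.

Here the GFP gene belongs to the mouse. Once Cre has removed the stop cassette, the cell keeps making fresh reporter regardless of what becomes of the vector, and its daughters inherit the change. The signal does not depend on continued viral expression. Staining for a vector protein would actually miss cells that I have been asked to include.

So the ordinary green count is right. I will take the background cutoff from the uninjected littermates, note any spontaneous labelling in them, and sample each gland systematically. Then I will divide nucleated GFP-positive cells by all the volume examined and plot one value per mouse against week.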